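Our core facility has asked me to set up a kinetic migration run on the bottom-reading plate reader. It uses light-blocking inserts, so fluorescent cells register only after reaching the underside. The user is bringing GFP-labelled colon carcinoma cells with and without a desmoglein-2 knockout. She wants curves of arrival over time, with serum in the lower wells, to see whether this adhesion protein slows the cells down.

Frequent readings won't help if the controls start without junctions. Newly detached or scattered cells can travel like knockouts, making the curves overlap even if desmoglein-2 normally restrains them. I'll load roughly 120,000 cells/cm² the evening before and let them connect for 12 hours, keeping both compartments free of serum, insulin and IGF1. Time zero will be the gentle transfer into serum wells, with a baseline read. I haven't established that this line forms junctions while starving, so I'll stain a spare control insert for border desmoglein-2 before believing matching curves.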